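Read a papillomavirus PCR hastily and you'll call an integrated virus free. Integration breaks the viral circle, but a short PCR target drops out only if the damage falls within it. Breaks elsewhere go uncounted unless you cover more of the genome.

Now take hybrid fruit flies. A standard antibody finds germ cells through the protein Vasa, but recognises only one parent species' version. Young cells showing just the other version look like empty space. In both cases, a test for one variant is being trusted to report them all.

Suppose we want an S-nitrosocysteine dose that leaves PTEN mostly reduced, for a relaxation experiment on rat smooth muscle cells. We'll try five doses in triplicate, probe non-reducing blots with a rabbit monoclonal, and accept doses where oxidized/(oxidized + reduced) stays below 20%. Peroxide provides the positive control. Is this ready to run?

Notice that we're validating on one product and measuring another, so whatever escapes recognition will pass as nothing. Peroxide-oxidized PTEN is our familiar Vasa, and the S-nitrosocysteine product may be the other parent's. We could approve a dose that oxidizes most of the protein.

So change the plan. At least one monoclonal detects PTEN poorly after S-nitrosocysteine, probably because oxidation masks its epitope. Unlike the fly's variant, though, ours can be converted back. Give portions of each lysate vehicle, 20 mM DTT or 20 mM ascorbate for 30 minutes at 25°C in the dark. Choose your dose by how much reduced band is lost relative to untreated cells, normalizing to total protein. Then confirm that DTT restores the band and ascorbate doesn't, as a disulfide predicts.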